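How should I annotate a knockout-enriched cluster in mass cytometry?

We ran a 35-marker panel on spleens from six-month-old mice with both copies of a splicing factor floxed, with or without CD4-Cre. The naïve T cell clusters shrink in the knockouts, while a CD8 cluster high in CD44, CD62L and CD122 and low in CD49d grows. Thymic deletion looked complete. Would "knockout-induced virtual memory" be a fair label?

Call it "CD44-high CD62L+" until you know its genotype. CD4-Cre misses under 1% of thymocytes, but if mutants dwindle, those few intact cells can multiply into the vacant space and acquire these very markers. Clustering on surface phenotype cannot exclude that, and neither can thymic deletion.

Mass cytometry destroys the cells, so take matched mice to a fluorescence sorter. Collect naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, in young and older animals. Include subsets whose frequencies look normal, since they can be replaced too.

Run genomic PCR that distinguishes floxed from deleted alleles. Where both appear, use qPCR to obtain the retained allele fraction, r = 2^(−ΔΔCt), normalizing the floxed exon to an unaffected locus and to Cre-negative floxed cells. Between r and min(2r, 1) of the cells carry an intact copy. Subtract them from your mutant counts.

If the cluster retains the gene, report mutant cell loss with outgrowth of undeleted cells. If it is fully deleted, altered differentiation or homeostatic expansion of mutants remains plausible.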